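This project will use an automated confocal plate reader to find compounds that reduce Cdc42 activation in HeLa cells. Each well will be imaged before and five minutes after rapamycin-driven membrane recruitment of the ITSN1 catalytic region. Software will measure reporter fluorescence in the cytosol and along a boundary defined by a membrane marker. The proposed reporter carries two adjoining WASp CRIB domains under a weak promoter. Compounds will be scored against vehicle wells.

Reporter selection will precede screening. Directly repeated WASp CRIB domains occupy the plasma membrane without stimulation, even when weakly expressed. Software could score this rim as activity, and the probably narrower response would make inhibitors harder to detect. Because support is qualitative and limited to one construct, a pilot plate will check the proposed reporter.

That plate will also contain free fluorescent protein, a single-CRIB fusion, two CRIBs separated by the fluorescent protein, and dimericTomato–CRIB. The last two partly prevent resting membrane binding and outperform the single domain.

Designs whose initial boundary-to-cytosol ratio clearly exceeds that of free fluorescent protein, producing a strong rim, will be excluded. For the rest, dim cells will be scored for percentage depletion, 100 × (1 − after/before), using background-subtracted cytosolic values. A valid response requires a rising boundary-to-cytosol ratio and a stable membrane marker.

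The dimer is the provisional choice, subject to Rac and Rho activator controls and binding tests with anchored active GTPases. Replication will be planned around a full response of only about 30%.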